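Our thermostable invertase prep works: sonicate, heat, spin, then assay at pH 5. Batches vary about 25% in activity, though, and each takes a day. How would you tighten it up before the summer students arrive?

I would make one large batch, aliquot it, and have the students dose by activity. A 25% spread is ordinary for a heated lysate, so nothing is wrong, and a single lot removes both the variation and the daily prep.

Grow enough for the summer plus half again. Resuspend at a fixed ratio, say 5 mL of buffer per gram of wet cells, and sonicate on ice with the same volume, probe depth and settings. Heat equal portions in a water bath at your usual temperature, timing from when a dummy tube reaches it. Chill, spin at about 15,000 g for 20 minutes, and pool the supernatants.

Freeze single-use aliquots at −80 °C, after checking that one survives thawing. If it does not, try 50% glycerol at −20 °C. Assign units per mL from three dilutions in the linear range, and reserve some aliquots as a reference for every assay day. Include a no-enzyme blank, because sucrose hydrolyses slowly in warm acid.

If making the prep is part of the training, freeze equal pellets from one culture and let the students start there, which takes about two hours. You could also compare heating alone against sonication plus heating, since heat often releases enough enzyme to skip the most operator-dependent step. Have a colleague follow your written protocol once before they arrive.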